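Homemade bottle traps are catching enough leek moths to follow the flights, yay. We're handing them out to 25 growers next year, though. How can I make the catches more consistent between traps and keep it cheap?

Build all the traps yourself to one pattern and give everyone the same commercial lure, since lure age and placement can easily matter more than small differences in the bottles. Keep the design that already works. Buy one type of bottle, cut the entrances using a template, fix the lure on a wire of set length so it sits level with the openings, and mark a fill line. If you use water, supply the same unscented detergent to everyone and punch small overflow holes below the entrances so rain can't wash moths out.

Order the season's lures from one batch and keep them sealed in a freezer. Have everyone change them on the same dates, usually every four to six weeks depending on the supplier, using gloves and taking old lures out of the field. This is the one item I wouldn't economize on.

Include a stake marked for mounting height, and ask growers to keep the entrances at about the top of the crop, roughly 10 m inside the field or centrally in a small plot, away from hedges and outside any insect netting. Traps should go out before the spring flight, which begins at around 10 °C. Two per farm, about 50 m apart, give a steadier average if the budget allows.

Counting is the other big source of variation. Provide a tea strainer, a white tub and a life-size photo card showing the white triangle on the folded wings. Have everyone empty and refill on the same weekday and send a phone photo with the date, even for zeros. If soaked moths prove too hard to identify, sticky delta traps are worth the extra cost, but switch everyone together.

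Before handing them out, run five or six in one field during a flight, rotating their positions, to see how much identical traps differ. Farms will still vary, so rely more on when each trap's catch rises and peaks than on whose total is highest.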